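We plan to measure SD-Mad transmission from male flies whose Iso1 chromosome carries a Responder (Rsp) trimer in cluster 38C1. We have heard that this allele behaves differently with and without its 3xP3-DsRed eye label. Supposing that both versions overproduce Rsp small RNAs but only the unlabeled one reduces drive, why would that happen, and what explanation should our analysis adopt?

We expect that pattern, because the cassette hides this insertion's weakening of SD-Mad drive while Rsp small RNAs remain elevated. Its cause is unresolved. The cassette's strong euchromatic promoter might alter how cluster transcripts are produced or routed, giving RNAs that appear in libraries but do no work. Some other part of the cassette could instead be responsible. Removing the whole cassette cannot separate these possibilities.

The remedy does not depend on the explanation. We will delete the loxP-flanked marker with Cre and verify marker loss and trimer retention by PCR. The primary comparison will set three independent excision lines against a marker-free empty insertion. The marked allele and a Cre-exposed parental chromosome will be scored with them in a common background.

Any Kipferl knockout data will count as support from the native locus only if replicate libraries show increased Rsp small RNAs in testes of the genotype scored.

We will estimate the insert's effect from excised alleles and report the discrepancy as masking by the cassette, without assigning a mechanism.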